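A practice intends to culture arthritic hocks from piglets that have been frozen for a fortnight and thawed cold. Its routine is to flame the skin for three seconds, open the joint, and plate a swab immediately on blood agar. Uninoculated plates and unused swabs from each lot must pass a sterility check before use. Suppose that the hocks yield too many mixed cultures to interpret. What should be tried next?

Contaminated supplies would be most people's first suspect, but the sterility checks make them unlikely.

The step that nobody has verified is the momentary heating of a surface through which the sample must pass. A surface can look scorched while organisms in its hollows stay alive and transfer to whatever goes by. In these carcasses, hair and skin folds are the probable refuges, and freezing and thawing may increase the burden. Repeating the routine would bury more true pathogens among skin bacteria, and might persuade the practice that frozen piglets are useless.

The next thing to try is 70% alcohol on the cleaned skin, followed by the flame. Let the alcohol evaporate and put its container and wipes out of reach before heating for 2–4 seconds. Mixed cultures may drop by about half, although that estimate is tentative. Because many will remain, swab a normal-looking opposite hock first, and record the mixed fraction separately for affected and control joints. If it stays high, consider aspirating joint fluid immediately after euthanasia, and check whether that actually gives cleaner cultures.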